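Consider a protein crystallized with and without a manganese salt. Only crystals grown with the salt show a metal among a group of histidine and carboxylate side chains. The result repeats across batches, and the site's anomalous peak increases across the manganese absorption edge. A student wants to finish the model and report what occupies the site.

**Question 1. Do these observations justify modeling only manganese?**

They do not. Needing a salt does not identify the occupant, and background zinc usually binds such side chains better. It may even predominate. A site split evenly between the two metals still roughly triples its signal at the manganese edge.

**Question 2. What should the student measure next?**

The student should list candidates from emission spectra excited near 12 keV and scan their edges, always including zinc. One crystal should then provide low-dose datasets below and above every candidate edge, including 6.50 and 6.60 keV for manganese and 9.60 and 9.70 keV for zinc.

**Question 3. How do those data decide the model?**

With matching phases and resolution, each map gives A = f″(S) × site peak / mean sulfur peak, where f″(S) is 0.8 for the lower pair and 0.4 for the upper. Dividing each edge's increase in A by 3.4 roughly estimates that element's occupancy. Two increases indicate a mixture. A single-metal assignment stays provisional until adequate data show no increase for competitors.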